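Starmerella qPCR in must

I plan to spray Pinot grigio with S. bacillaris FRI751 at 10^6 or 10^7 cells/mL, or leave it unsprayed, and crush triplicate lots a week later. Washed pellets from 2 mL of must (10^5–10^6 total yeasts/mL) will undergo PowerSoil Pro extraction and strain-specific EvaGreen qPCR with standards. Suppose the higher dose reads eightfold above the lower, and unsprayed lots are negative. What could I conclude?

Let's ask what a soil kit relies on. It needs cells that beads can break, inhibitors its chemistry can remove, and a DNA load its column can handle. Our pellets qualify, since bead beating opens yeasts, washing removes most sugar and soluble phenolics, and the cleanup handles much of the remainder.

Could recovery depend on target number? Very small amounts of DNA can be lost disproportionately, and very large amounts saturate a column. But each pellet holds 200,000 to two million yeasts, roughly nanograms to tens of nanograms of DNA, far below capacity. The other yeasts and grape debris supply carrier, and the column cannot distinguish their DNA from our target's. To invent an eightfold difference, recovery would have to differ eightfold between very similar pellets, whereas we would roughly expect twofold or less.

So, with readings inside the standard curve, we can conclude that the higher dose left about eight times as much FRI751 in the must a week later, consistent with the tenfold difference applied. The negative unsprayed lots indicate no detectable native cross-reaction or drift. Since qPCR counts DNA, we would need culture to say how many of those cells are alive.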